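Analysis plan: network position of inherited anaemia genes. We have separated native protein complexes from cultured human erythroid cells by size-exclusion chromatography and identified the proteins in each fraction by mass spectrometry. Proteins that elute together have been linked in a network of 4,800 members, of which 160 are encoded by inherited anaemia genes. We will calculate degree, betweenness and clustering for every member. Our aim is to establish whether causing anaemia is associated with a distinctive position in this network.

The primary comparison will use non-disease genes with the same functional composition as the anaemia genes. Anaemia genes concentrate in processes such as ribosome production and glycolysis, and large assemblies are wired differently from metabolic enzymes. Random controls could credit those differences to disease. Measuring proteins systematically does not remove them, and neither does matching partner counts.

1. We will collect Gene Ontology biological process annotations with their ancestors, excluding electronic annotations and, to prevent circularity, those inferred from physical interactions.
2. We will retain terms covering at least n genes whose children each cover fewer, starting at n = 500 and adjusting to obtain several dozen.
3. Only annotated network genes will be analysed. The control pool will exclude genes for anaemia and related disorders.
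4. We will draw a random set S as large as the disease set D and calculate Σₜ(Dₜ − Sₜ)², using gene counts for each term t.
5. We will propose exchanging a random member of S for a random pool gene outside it, accepting only if the distance falls. Filling terms separately would fail because every gene brings other annotations. We will stop at zero or 100,000 proposals and confirm a plateau.
6. Independent restarts will supply 1,000 matched sets. We will also draw 1,000 unmatched sets from that pool.
7. We will verify that matching greatly reduces the distance and reproduces the mean terms per gene. We will inspect overlap, since near-identical sets give an unreliable null, and repeat with finer terms.
8. We will plot disease quantiles against both controls across the interquartile range, estimating p at each quartile as the fraction of sets at least as extreme.

Both comparisons will be reported, since matching may shrink, preserve or reverse a difference. Disappearance would be consistent with functional composition. Persistence would go beyond annotated function without proving causation. Unannotated genes and gene-specific study bias will remain unaddressed.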